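Dear colleague,

A mouse given an unfamiliar saline injection may drink extra water, probably from stress, while taking as much sugar solution as ever. Its sugar preference, calculated as a share of all it drinks, falls. It seems to enjoy sweetness less, although only the denominator has changed.

Geneticists have a related difficulty. They detect splicing by subtracting a whole gene's change in expression from the change in each of its segments, or exons. If the software overstates the gene's change, ordinary exons in a rising gene appear to have been skipped.

In both cases the reference behaves in a way that the calculation ignores, and the final score conceals which part moved. That brings me to your question.

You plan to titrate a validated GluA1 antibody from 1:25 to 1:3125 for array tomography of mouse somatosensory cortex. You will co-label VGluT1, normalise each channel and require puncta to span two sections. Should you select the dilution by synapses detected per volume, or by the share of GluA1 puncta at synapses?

Your share is divided by all GluA1 puncta, a total that responds to dilution as total drinking responds to injection. Like the gene estimate, it cannot be assumed to make a neutral correction. But those references invent an effect, whereas yours erases one, because synaptic and nonsynaptic puncta vanish roughly together. You could select a weak stain on a chance bump and overlook most of your synapses.

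Please take the first option, since tissue volume is indifferent to dilution. Expect the share to stay fairly flat across your series while density falls about two- to eightfold. Start with a probability cutoff of 0.9, check it by eye, and hold it throughout. Choose a dilution that keeps density high, giving some up only for a substantial gain in share. When you later compare GluA1 antibodies, rank them by share and break ties by density.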